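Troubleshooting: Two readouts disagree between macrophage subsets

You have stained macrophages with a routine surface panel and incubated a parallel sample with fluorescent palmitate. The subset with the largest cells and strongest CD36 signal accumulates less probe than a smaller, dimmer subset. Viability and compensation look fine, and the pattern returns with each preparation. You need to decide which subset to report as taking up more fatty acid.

Rank by measured uptake, paired within each animal. Size and cold CD36 staining can invert the order: in naive mouse peritoneum, small, dim MHCII+CD206+ macrophages take up more BODIPY C16 than F4/80-high residents. MHCII-high cells gain surface CD36 within 20 minutes at 37 °C, possibly from internal stores. Stain chilled and warmed aliquots, subtract background, and divide warm by cold intensity per subset. Values above one suggest that cold staining understates availability. Corroborate with intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which follow peritoneal uptake. Retest in other tissues or inflammation.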